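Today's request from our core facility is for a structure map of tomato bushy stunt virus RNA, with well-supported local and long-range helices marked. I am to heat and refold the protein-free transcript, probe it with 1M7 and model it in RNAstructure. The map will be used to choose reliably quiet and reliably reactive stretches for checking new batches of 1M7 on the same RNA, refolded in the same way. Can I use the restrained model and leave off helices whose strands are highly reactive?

When would that get me into trouble? It would if I were listing the pairings that the virus needs. SHAPE-directed folding of this RNA omits some functional long-range pairings, partly because they are largely unformed after refolding without protein, and a functional strand can be highly reactive.

But this map is for choosing control stretches in the same RNA under the same conditions. All that matters is how the bulk of that sample responds to the reagent. A pairing lost through refolding will be lost in every batch check too. One that needs protein will have none, and one that forms only briefly will contribute just as little next time. The average that I measure is exactly what the facility will measure again, so the ordinary workflow fits.

1. I'll refold the transcript by the facility's protocol and split it between 1M7 treatment and the usual solvent-only control.

2. I'll read out the modifications, subtract background and normalize the reactivities, entering unreadable positions as missing data.

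3. I'll run one SHAPE-directed fold with a slope of 2.6 and an intercept of −0.8 kcal/mol, leaving pairing distance unlimited so that distant helices can appear.

4. I'll color the optimal structure by reactivity and mark the helices that are quiet on both strands. A proposed helix with a highly reactive strand is useless as a quiet control, whatever it does in a plant, so I'll leave it unmarked.

5. I'll choose clearly readable stretches from the marked helices as the low controls and strongly modified loops as the high controls, and tabulate their coordinates and reactivities.

So the answer is yes. I'll send the facility the single restrained map, with the reactive helices left off, together with the table of control stretches.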